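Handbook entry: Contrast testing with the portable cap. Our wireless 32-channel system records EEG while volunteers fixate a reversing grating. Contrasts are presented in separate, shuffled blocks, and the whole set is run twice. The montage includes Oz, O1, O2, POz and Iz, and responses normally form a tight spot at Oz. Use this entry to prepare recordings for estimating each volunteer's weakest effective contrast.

1. Repair bad channels and verify the tight peak, because small references magnify faults and cancel broad responses.
2. Subtract those five electrodes' mean from every channel. This approximate Laplacian removes shared posterior noise that whole-head averaging leaves behind.
3. Analyze the best single electrode, because the five now sum to zero.
4. Judge by z = (response amplitude − mean of nearby frequency bins) / their standard deviation, because noise can shrink more than signal.
5. Compare threshold repeatability against whole-head referencing, because the gain needs confirming on this cap.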